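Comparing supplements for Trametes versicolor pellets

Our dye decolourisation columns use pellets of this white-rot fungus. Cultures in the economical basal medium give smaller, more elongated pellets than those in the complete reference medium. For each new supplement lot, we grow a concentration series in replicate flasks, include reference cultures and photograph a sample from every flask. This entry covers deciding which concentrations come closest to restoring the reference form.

1. Review the outlined images and set area cutoffs for debris, loose mycelium and pellets. Dilute samples containing mats, or exclude the mats, because they can pass as large pellets.

2. Calculate 100 × pellet area / total fungal area. This pelleted percentage reveals dispersed growth that pellet measurements miss.

3. Chart flask summaries of diameter, area, aspect ratio, solidity and morphology number in separate panels, with the reference. **Do not choose a concentration from morphology number alone.** It ignores size and is close to (solidity/aspect ratio)^1.5. When normal hyphae reappear on parts of a stunted surface, solidity (area/convex hull area) drops. This can cancel the gain from rounding, so a useful supplement looks inactive.

4. Find each measurement's gap from the reference and compare adjacent concentrations. Base intervals on flasks, since pellets sharing a flask are not independent.

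5. **Examine the margins microscopically whenever the panels disagree.** Healthy outgrowth, damage and segmentation errors all reduce solidity, and the value cannot tell you which occurred.

6. Rank on the gaps in diameter, aspect ratio and pelleted percentage. Omit area, which mostly repeats diameter. Admit solidity only where the images confirm that it reflects recovery. Otherwise it can favour smooth, stunted pellets, even when buried in a combined distance.

7. Record ties, conflicting measurements and persistent defects, because pellets can regain their size and remain elongated.

8. Measure hyphal length and length per branch in young growth on the corresponding agar media. These offer a separate check on the order, as they can follow pellet size even when solidity does not.

The evidence for this cancellation is narrow, coming from Aspergillus niger, and its cause was judged by eye. Use step 5 to establish whether it applies to Trametes. Where the components do not work against each other, morphology number remains a convenient summary.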